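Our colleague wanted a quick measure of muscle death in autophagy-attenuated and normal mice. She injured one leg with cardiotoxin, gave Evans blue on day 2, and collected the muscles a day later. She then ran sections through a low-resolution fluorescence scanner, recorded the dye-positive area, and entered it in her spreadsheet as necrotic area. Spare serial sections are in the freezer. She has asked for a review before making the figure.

Examine the dye-positive fibres under a microscope before calling any of them dead. Evans blue travels with albumin and, like IgG, enters through permeable membranes. In autophagy-attenuated muscle, permeability can extend over most of a section without apparent fibre loss, and this scanner cannot show the difference.

Stain the spares for laminin and nuclei, with H&E alongside, and score whole sections under coded labels. Judge size against uninjured muscle of the same genotype. A labelled fibre of ordinary size and contour, with nuclei at its edge and no adjacent infiltrate, counts as leaky. One surrounded or invaded by cells, usually small or distorted, counts as necrotic. Plot each as a percentage of all fibres per mouse, keeping doubtful and regenerating fibres apart.

Next, add a day 6 group, because survival has only been inferred from IgG staining in one line. Large fibres with peripheral nuclei and sarcolemmal dystrophin in the matching region favour recovery. Small, centrally nucleated fibres containing embryonic myosin favour replacement.

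For now, her axis should read "dye-permeable area".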